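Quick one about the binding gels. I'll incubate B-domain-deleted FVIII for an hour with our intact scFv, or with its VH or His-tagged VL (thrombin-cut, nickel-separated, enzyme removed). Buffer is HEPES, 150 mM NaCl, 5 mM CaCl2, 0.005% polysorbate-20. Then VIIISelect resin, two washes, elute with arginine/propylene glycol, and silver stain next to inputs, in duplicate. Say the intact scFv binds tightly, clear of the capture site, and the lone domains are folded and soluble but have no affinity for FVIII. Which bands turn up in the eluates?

I'll start with what the resin holds. VIIISelect captures FVIII through its light chain, and the calcium keeps the heavy chain associated, so both should be recovered in every FVIII-containing sample. With thrombin removed, I don't expect activation fragments. The scFv binds away from the capture site and should come along.

Could the scFv be lost during washing? Assuming roughly 100 nM FVIII and nanomolar or tighter affinity, an hour is ample for binding. With a rough off-rate of 0.0001 to 0.001 per second, ten minutes of washing would leave about 55 to 95% bound. Each microgram of FVIII can carry about 160 ng of scFv, against a silver detection limit of a few nanograms, so even substantial loss would leave a clear band.

Could the lone domains appear without binding? If each wash leaves roughly 5% of the liquid behind, the initial drain and two washes reduce free protein several thousandfold. A microgram would fall below a nanogram. Sticking to the beads is possible, but the domains are folded and soluble, salt and polysorbate are present, and this resin has no nickel to catch the His tag. I would expect a faint trace at worst, which a sample without FVIII would identify.

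So I expect all three eluates to show the FVIII heavy chain near 90 kDa and light chain near 80 kDa, possibly with a little single-chain material near 170 kDa. Only the intact-scFv eluate should have an additional band, at roughly 27 to 30 kDa. VH and VL, at roughly 12 to 15 kDa, should appear in their inputs but be absent from the eluates. The plan should give that pattern as it stands.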